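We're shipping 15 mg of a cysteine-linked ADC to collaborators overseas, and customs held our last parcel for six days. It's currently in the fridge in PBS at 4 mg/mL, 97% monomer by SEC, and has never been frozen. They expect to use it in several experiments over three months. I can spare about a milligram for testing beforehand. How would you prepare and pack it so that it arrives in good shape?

I'd ship it frozen in single-use aliquots on dry ice, after moving it out of PBS, which can acidify on freezing and promote aggregation. Freezing also limits linker-payload loss over the three months.

- Exchange your spare milligram into 20 mM histidine, pH 6.0, with 8% sucrose, using a desalting column. Then add polysorbate 20 to 0.02%, staying near 4 mg/mL.
- Keep one portion refrigerated, freeze and thaw another three times, and hold a third on dry ice for a week in the final packaging.
- Compare SEC, protein recovery and, if available, drug loading by HIC. If monomer stays within about one percentage point and recovery exceeds 90%, process the rest and freeze at −80 °C.
- Seal O-ring cryovials inside a gas-barrier foil pouch, because carbon dioxide can enter and acidify samples.
- Pack for ten days with a temperature logger, and use a courier that replenishes dry ice during customs holds. Ship on a Monday, with import paperwork checked beforehand.

If it fails the freezing test, send it liquid in the same buffer, sterile filtered, using a 2 to 8 °C service, and have them recheck SEC before key experiments.

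Otherwise, ask them to store it at −80 °C, leave it unbagged there for a few days to release any carbon dioxide, and thaw each aliquot once without vortexing.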